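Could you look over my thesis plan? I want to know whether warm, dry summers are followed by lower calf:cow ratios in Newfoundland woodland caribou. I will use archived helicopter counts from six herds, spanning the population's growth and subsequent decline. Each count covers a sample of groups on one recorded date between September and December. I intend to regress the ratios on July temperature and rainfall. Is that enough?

The usual regression treats autumn counts as interchangeable, which can credit weather with differences due to the flight calendar. In this population's growth phase, a survey made a month later averages about 10 more calves per 100 cows, possibly because mothers rejoin visible groups late. In the decline, the effect is slight or missing. If cool summers happen to precede late flights, you could find a spurious weather effect.

Split the records into growth and decline. Within each, fit:

ratio ~ day of year + herd + linear year trend

Find the difference in mean survey date between your warm and cool years, then between wet and dry years. Multiply each gap by both 95% confidence limits of the day coefficient, whether or not it is significant. Those products show how much of each contrast timing could supply.

Then add temperature and rainfall, keeping day of year in the model. Build your chapter around only those weather contrasts that are too large for timing and sampling error to account for.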